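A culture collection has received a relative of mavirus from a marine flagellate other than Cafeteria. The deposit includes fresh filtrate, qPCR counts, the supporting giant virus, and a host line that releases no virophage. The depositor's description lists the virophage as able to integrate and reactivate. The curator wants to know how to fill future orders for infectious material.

Genome counts register DNA even in inactive particles, so they cannot vouch for frozen filtrate. Mavirus-like particles reportedly lose infectivity on freezing, a thinly supported claim worth testing here by coinfection. An integrated genome, however, survives with its cell. It follows that cells should be frozen.

Giant virus kills those cells, so inoculate the host line with virophage alone. With m independent integrations per cell on average, only 1 − e^(−m) become carriers, so clone and screen before cryopreserving. Reactivation requires giant virus, so add it after thawing. Expect little output, and amplify once at a virophage dose too low to inhibit the helper.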